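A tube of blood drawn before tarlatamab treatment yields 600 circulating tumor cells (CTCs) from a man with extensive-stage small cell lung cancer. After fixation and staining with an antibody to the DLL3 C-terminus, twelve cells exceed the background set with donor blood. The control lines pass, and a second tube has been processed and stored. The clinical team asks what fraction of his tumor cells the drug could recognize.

Most people would calculate 12/600 = 2%, compare it with the provisional 25% cutoff, and conclude that the target is lacking. Consider, however, how a cell becomes fluorescent.

Let p be the fraction of CTCs displaying tarlatamab's extracellular site, and q the fraction of those with a detectable cytoplasmic tail epitope. Ignoring background and purely internal protein, the stained fraction is f = p × q.

Thus f estimates p only when q approaches one. Altered tail splicing could push q toward zero in a tumor that still responds. Additional cells merely sharpen f, and control lines establish q only for themselves.

It follows that p needs its own measurement, so stain stored, unpermeabilized cells for the extracellular domain. To investigate q, amplify and sequence the tail-encoding RNA against a positively staining control, because total counts merge isoforms. Surface signal with altered splicing suggests small q. Two negative domains with little RNA suggest small p.

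This reasoning has little clinical evidence behind it. Meanwhile, report "cytoplasmic epitope not detected in 98% of CTCs; binding undetermined," and do not deny treatment on f alone.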